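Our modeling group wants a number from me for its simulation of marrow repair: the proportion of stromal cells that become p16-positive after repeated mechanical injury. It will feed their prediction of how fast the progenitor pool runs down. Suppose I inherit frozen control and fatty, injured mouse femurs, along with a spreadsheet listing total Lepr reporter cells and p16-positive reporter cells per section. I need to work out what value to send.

Dividing those columns gives the burden across the lineage. That includes adipocytes, which keep their precursors' label and can carry most of the p16 here, so the model could charge fat-cell signal to the remaining progenitors.

I need new sections stained for p16, perilipin and LepR, with adipocytes tallied apart. Among LepR-positive, perilipin-negative cells, I will divide p16-positive cells by the total, for injured and control mice. I will send those fractions, list adipocytes separately, and tell the modelers that regenerative capacity needs its own assay.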